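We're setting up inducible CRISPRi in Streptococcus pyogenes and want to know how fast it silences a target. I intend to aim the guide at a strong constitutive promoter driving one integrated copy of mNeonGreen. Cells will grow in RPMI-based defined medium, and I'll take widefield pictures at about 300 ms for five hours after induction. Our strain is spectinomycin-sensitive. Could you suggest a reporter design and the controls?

The natural first move is to add an ASV ssrA tag so that old protein clears quickly. In an S. pyogenes strain imaged this way, however, ASV cells are close to invisible before any silencing begins. Other strains may differ, but I would begin with the native tag ending in LDD, which leaves those cells only slightly dimmer than untagged ones.

Don't mistake LDD for a stable reporter. Stopping translation costs its cultures about half their fluorescence in three hours, versus about a sixth without a tag.

Whether it can follow knockdown in single cells needs testing. Grow LDD, untagged and promoterless strains to OD620 0.2, image them, and add 100 µg/mL spectinomycin or water. Image fresh aliquots three hours later. You need blocked LDD cells near half brightness and above background, and blocked untagged cells little altered.

If you get that, try one CRISPRi induction with a nontargeting guide control and the untagged reporter, which shows dimming by division. Use LDD images for the decline over hours, and take RT-qPCR samples to time anything faster.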